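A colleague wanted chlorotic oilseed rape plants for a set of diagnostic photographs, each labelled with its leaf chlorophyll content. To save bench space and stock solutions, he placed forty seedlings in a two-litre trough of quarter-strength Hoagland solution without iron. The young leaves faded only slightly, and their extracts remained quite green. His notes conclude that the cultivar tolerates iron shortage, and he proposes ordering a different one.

The cultivar has not yet had a fair test, because both economies may have protected it. In Arabidopsis, yellowing appears to come partly from manganese and zinc carried in by the iron-starvation response. Crowding or diluting both metals keeps leaves greener. By concentration × volume ÷ plant number, his seedlings each had one thirty-second of the supply of a lone plant in 400 ml at full strength.

He should regrow them singly in 400 ml vessels, with normal Hoagland manganese, zinc and sulphate, leaving out just the iron. As the effect may not carry over to rape, he should include a couple of denser plantings, with matching iron-fed controls and one renewal schedule throughout.

Discs from newly formed leaves should then be extracted in pure acetone in darkness. Chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance, and multiplying by extract volume over disc area lets him compare densities. If the solitary plants also stay green, he should check leaf manganese, zinc and iron before changing cultivar.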